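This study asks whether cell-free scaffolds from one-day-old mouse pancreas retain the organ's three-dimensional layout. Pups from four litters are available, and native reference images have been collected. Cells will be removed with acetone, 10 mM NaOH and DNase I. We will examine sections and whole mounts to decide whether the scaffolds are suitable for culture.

**Groups.** The main comparison will be between scaffolds made with and without prior crosslinking, because newborn matrix can collapse even under brief, dilute alkali. Each litter will supply native, extraction-only and crosslinked samples. The last group will be agitated for 5 minutes at room temperature in fresh 5 mM EDC hydrochloride in 0.1 M MES, pH 4.7, then rinsed. This must happen before acetone, while intact cells still hold the matrix in position.

**Primary outcome.** A blinded reader will grade each pancreas for open acinar and ductal spaces and for continuity of laminin and collagen IV. Positive staining alone will not count as preservation, since both proteins can persist after collapse.

**Acceptance.** Nuclei, cytoplasm and E-cadherin must be absent. If E-cadherin persists only after EDC, we will suspect that surface proteins have been bound to the matrix and reduce the treatment. We will adopt the mildest condition that gives both preserved shape and cell removal.

**Limits.** Existing structural evidence is qualitative. We will check viability after reseeding, but draw no conclusions about stiffness or differentiation.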